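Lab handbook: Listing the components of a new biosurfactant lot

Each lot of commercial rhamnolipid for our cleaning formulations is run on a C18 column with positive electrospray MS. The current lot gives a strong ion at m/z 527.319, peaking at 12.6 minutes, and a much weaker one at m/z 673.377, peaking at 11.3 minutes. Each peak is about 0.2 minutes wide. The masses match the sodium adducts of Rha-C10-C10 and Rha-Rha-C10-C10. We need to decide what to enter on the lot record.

Ions 146.058 Da apart can come from two compounds or from one compound altered during electrospray. The source can remove rhamnose and apparently also add it, so a weak di-rhamnolipid signal that exactly coelutes with its mono-rhamnolipid is a suspected artifact. Here the peaks are 1.3 minutes apart. An ion made in the source must appear while the compound that makes it is eluting, so neither peak can be explained by the other. Follow the usual procedure.

1. Save the overlaid extracted ion chromatograms, because the separate peaks justify counting two compounds.
2. Record the elution order. The di-rhamnolipid comes first, as expected on C18, which supports the assignments.
3. Examine MS/MS at each apex, because intact mass gives only the combined chain composition. Loss of 170.131 Da indicates a terminal saturated C10 unit, and the other chain follows by difference.
4. Enter both congeners, since low intensity is no reason to reject a resolved peak. Call them putative unless standards or NMR confirm them.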